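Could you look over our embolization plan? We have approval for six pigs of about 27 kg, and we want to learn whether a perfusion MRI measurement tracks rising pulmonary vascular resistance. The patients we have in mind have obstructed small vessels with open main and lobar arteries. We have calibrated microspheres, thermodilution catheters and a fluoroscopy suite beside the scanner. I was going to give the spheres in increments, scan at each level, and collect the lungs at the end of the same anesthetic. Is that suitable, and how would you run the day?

Microspheres suit this experiment. They fall short when the aim is severe, chronic hypertension from blocked main and lobar arteries, because they travel past those vessels and lodge peripherally. That aim calls for repeated embolization with 15 cm silk strands, which form lasting central plugs. Your patients have open large arteries, so peripheral lodging is exactly what you need. Go ahead with the spheres.

1. Anesthetize and ventilate each pig, keeping inspired oxygen constant and carbon dioxide normal. Changes in either can alter vascular tone and blur the effect of the obstruction.
2. Place catheters for pulmonary pressure, systemic pressure and cardiac output, and obtain a left-sided filling pressure. Check that anything remaining in the animal is safe for your scanner.
3. Record baseline hemodynamics, an angiogram and a perfusion scan, so that each pig serves as its own reference.
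4. Resuspend the spheres thoroughly and inject a small aliquot slowly. Flush the line, then let the pressures settle before deciding on another.
5. At each planned level, repeat the scan and take hemodynamic readings as close to it as possible. Calculate resistance in Wood units by subtracting left-sided filling pressure from mean pulmonary artery pressure, both in mmHg, and dividing by cardiac output in L/min.
6. Stop dosing at your approved ceiling, or earlier if output or systemic pressure begins to fall. Peripheral emboli can still cause acute right ventricular failure.
7. Repeat the angiogram to confirm that the large arteries remain open. Euthanize the pig under anesthesia and sample several lobes to locate the spheres.

Plot the MRI measurement against resistance within each pig, and account for repeated measurements when you pool the animals. Use measured resistance as the reference, since equal sphere doses need not produce equal responses.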